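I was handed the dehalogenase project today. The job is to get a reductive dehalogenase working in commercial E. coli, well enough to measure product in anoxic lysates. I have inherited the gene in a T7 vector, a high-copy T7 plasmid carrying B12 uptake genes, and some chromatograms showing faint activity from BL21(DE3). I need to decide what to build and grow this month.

What I need is cofactor-loaded enzyme, and pushing T7 harder may only add inactive protein. I'll start with trc in DH5α, since that can beat BL21(DE3) comfortably even without an uptake helper.

I'm tempted to shelve the uptake plasmid because DH5α lacks T7 polymerase, but that could cost me half my cobalt loading and activity. Stray transcription from so many copies might be enough, so it goes in.

Neither benefit is widely established. I'll run both hosts with matching plasmids, include the helper's empty vector, and judge by product per amount of cells.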